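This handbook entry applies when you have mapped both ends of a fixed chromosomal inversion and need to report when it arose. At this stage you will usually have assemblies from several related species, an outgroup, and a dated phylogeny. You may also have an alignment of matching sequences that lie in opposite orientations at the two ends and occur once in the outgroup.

1. Bracket the age between the carriers' common ancestor and their split from the nearest noncarriers. This holds however the copies formed, though ancestral polymorphism can make an inversion older.

2. Compare both ends with uninverted sequence, including noncoding DNA. Shared spacer and gene fragments suggest that staggered breaks made the copies during inversion. Complete genes suggest an older tandem pair that the inversion split, flipping one. Such splits are too common to discount by parsimony, although their frequency is uncertain.

3. Build a gene family tree and search close noncarriers for adjacent copies, because a single-copy outgroup may have diverged before a tandem duplication.

4. Date the copies as T = K/(2r), where K is corrected divergence and r is the per-lineage neutral rate. Use noncoding or synonymous sites to limit the effects of selection. Exclude transposons, which have separate histories.

5. Accept T for the inversion only when it fits the bracket and the structure supports one event. Otherwise report the bracket, since the duplication may be far older.

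6. Lacking both kinds of evidence, label T an approximate maximum. Gene conversion after inversion erases differences and can void even that bound.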